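Lung interstitial macrophages can vanish within a day in mice designed for removing brain microglia. The depletion system relies on two supposedly microglial genes, Tmem119 and Cx3cr1, and the lung cells express both. A genetic tool acts wherever its genes are active, including places that nobody thought to survey.

**Exercise**

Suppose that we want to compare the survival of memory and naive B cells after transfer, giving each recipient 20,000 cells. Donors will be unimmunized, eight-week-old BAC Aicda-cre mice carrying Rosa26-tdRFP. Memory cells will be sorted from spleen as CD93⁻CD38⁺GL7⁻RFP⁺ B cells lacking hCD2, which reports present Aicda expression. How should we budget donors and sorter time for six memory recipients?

**Solution**

The budget rests on one gene's activity belonging to one population, so overlooked expression will exaggerate the supply. Memory cells are our microglia, and developing B cells are our lung. Here, however, the overlooked expression lies in the past. A little Aicda during development can switch the reporter on for life, and removing CD93⁺ transitional cells leaves their labeled naive descendants. These can fill most of the gate. One spleen would seem ample, and we might end up comparing naive cells with naive cells.

Reports of this background are mixed, so schedule a pilot before booking the sort. Divide the labeled percentage of transitional T2 cells by that of mature non-germinal-center cells to estimate roughly how much development explains. Next, measure the recovery of labeled IgM⁻IgD⁻ cells, ideally verified by IgG or IgA staining. Although this sacrifices unswitched memory, it is the yield to budget from. Pool enough donors, and book enough hours, for 120,000 of those cells plus handling losses.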